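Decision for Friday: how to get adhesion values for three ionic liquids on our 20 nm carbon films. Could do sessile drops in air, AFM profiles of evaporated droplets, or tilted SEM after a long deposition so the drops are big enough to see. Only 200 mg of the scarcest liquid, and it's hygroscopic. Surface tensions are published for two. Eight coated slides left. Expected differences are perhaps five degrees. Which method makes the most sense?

Use sessile drops, under dry nitrogen if you can. They give the macroscopic angle you need, usually repeatable to one or two degrees, and ten 1 µL drops use only about 15 mg. The work of adhesion is the surface tension multiplied by one plus the cosine of the angle.

Dry the liquids overnight under vacuum at about 60 °C, if they tolerate it, and measure in a purged clear box. Practise on one slide, keep one spare, and put all three liquids on each of the other six so that slide variation cancels. Use fresh, well-separated spots away from coating edges and read at a fixed time after spreading stops, checking for drift from water uptake.

Ionic liquids can lift thin evaporated carbon, so the angle may partly reflect the support. Brief sessile contact may be harmless, but first try each liquid on the practice slide and check by microscope or SEM for torn or retracted carbon. Calculate adhesion only where the film survives.

Measure the missing surface tension by pendant drop on the same setup. You will need the density and roughly 5 to 10 µL per drop. Check the method against one of the published liquids first. This matters because five degrees changes adhesion by only about 2 to 5 percent at angles of 30 to 60 degrees, so surface tension differences could decide the ranking.

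AFM at a low dose, on intact carbon, is the fallback if the angles are below about ten degrees or sessile drops damage the film, though the tip and pinning can distort small drops. I would skip tilted SEM, because the long deposition costs time and liquid and can expose the support, and beam effects could obscure five degrees.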